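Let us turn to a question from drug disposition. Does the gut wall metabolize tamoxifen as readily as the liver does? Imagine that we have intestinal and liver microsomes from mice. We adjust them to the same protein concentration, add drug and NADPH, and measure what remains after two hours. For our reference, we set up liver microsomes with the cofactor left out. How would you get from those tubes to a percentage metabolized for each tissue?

For the intestine, you cannot, even roughly. Tamoxifen vanishes without being metabolized, and between human liver and hamster cell microsomes that loss differs by tens of percentage points, despite glass tubes and matched protein. Nothing assures us that mouse tissues agree. A reference that loses less invents turnover, and one that loses more conceals it. The working remedy, which still lacks a head-to-head test, is to give each tissue its own cofactor-free tubes. So add them, and calculate 100 × (drug without NADPH − drug with NADPH) / dose within each tissue.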